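Dear colleague,

A cell biologist would naturally assume that a delivery particle with nothing in it does nothing. Yet empty lipid-protein nanodisks can expand cultured mouse blood progenitors, by an unknown route. Test loaded disks against buffer alone, and their protein cargo gets too much credit. Whatever brings an agent into a system can act on that system too, which brings me to your project.

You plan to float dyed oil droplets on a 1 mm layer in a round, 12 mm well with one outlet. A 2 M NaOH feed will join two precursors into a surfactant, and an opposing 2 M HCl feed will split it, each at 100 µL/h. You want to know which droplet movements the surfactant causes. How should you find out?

Think of the surfactant as your cargo and the feeds as its carrier. Against an unfed well, everything the feeds do would appear to be the surfactant's work. Unlike the biologist, you make your cargo on the spot, so your empty carrier must be obtained by preventing the reaction.

You will need it, because molar acid and base fed from opposite sides can turn a pair of vortices in such a layer without making surfactant. They may do so through buoyancy. Seeing the surface stream away from the base won't tell you that the flow is Marangoni flow.

Prepare a complete well and two others, each lacking a different precursor. Feed all three identically at the same depth. For every run, make a two-minute average velocity map and a separate record of where droplets gather and disperse. Expect circulation in all three, but travelling clusters only where surfactant forms, and give each behaviour its own attribution.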